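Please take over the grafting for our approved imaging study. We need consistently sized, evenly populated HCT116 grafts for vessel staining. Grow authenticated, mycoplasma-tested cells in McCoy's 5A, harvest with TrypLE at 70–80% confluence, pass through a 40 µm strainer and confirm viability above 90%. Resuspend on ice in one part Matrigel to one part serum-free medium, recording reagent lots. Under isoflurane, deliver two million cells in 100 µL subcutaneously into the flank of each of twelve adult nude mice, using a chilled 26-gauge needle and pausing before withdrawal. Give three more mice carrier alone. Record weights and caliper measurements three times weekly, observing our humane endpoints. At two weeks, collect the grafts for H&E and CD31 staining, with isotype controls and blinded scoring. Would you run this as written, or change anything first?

Uniform grafts depend first on each mouse receiving a similar dose in a compact deposit. Two million cells in 100 µL is twenty million per milliliter, a manageable concentration for HCT116. Subconfluent harvesting, straining and the viability check limit clumps and dead material. A 26-gauge needle has a bore of roughly a quarter of a millimeter, many times a cell's diameter, so clogging or serious shear damage is unlikely.

The matrix could cause trouble by setting early or letting cells settle. Keeping the suspension on ice and chilling the needle addresses premature gelation. Cold, half-strength Matrigel remains liquid but is more viscous than medium, and a rough estimate puts single-cell settling at a few millimeters per hour. Ordinary resuspension when loading syringes is enough to handle that. Once injected, a one-to-one mixture of standard Matrigel should set within minutes, well before appreciable settling, and pausing before withdrawal limits leakage along the track.

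Collection time matters because an early graft can be mostly matrix, while a large one can develop a necrotic center. HCT116 grows quickly in nude mice, so two weeks at this dose is a reasonable compromise that should yield cellular, vascularized tumors. Some residual matrix or focal necrosis is possible, but H&E will reveal either, and the caliper records will show how closely growth agrees among animals.

Matrigel can itself attract some host vessels, which might be mistaken for a tumor-driven response. The three carrier-only mice provide a check on that background, even if their plugs shrink. The vessels will be of mouse origin, so the CD31 stain must recognize mouse endothelium, but this is ordinary antibody selection and nothing stated suggests a mismatch. Isotype controls cover nonspecific staining.

The protocol should be run as written. The remaining risk appears to be normal variation between animals rather than a flaw in these materials or steps, and it is reasonably likely that the grafts will be consistent and cellular enough for vessel staining.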